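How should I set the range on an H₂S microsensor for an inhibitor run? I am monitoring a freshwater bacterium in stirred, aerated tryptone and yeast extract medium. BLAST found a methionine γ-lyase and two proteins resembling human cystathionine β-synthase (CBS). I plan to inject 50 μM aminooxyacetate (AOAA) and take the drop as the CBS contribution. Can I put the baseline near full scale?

Leave plenty of room above the baseline, because the trace may climb. Look up those two proteins first. Bacterial matches to CBS frequently turn out to be CysK and CysM, which use up sulfide to make cysteine. Both depend on pyridoxal phosphate, the target of AOAA. Your sensor sees only what remains after consumption, so blocking them while the lyase keeps working raises the reading. Neither your rich medium nor your modest dose rules this out.

Run parallel vessels with AOAA and vehicle, matching pH, temperature and aeration. Normalize to cell density, confirm selected samples by methylene blue, and titrate the inhibitor. Higher doses may also hit the lyase and pull the signal down, so the difference cannot simply be called the CBS contribution.

The rise is established in only one species, and its assignment to CysK is indirect. To test yours, delete cysK and look for a higher baseline that AOAA barely changes and complementation restores. If your organism has a true sulfide-producing CBS, you may get a drop after all.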